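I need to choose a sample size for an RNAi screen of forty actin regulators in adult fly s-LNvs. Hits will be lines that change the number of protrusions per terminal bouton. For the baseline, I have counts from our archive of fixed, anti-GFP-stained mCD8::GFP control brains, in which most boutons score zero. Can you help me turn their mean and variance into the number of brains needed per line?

Collect a new baseline before calculating power. Fixation strips s-LNv boutons of their abundant thin filopodia while sparing overall anatomy, so those zeros probably reflect preparation, and extra brains would not restore the missing structures. Image control brains unfixed in saline, each within about a quarter of an hour of dissection. Calculate filopodia per bouton for each brain, then base your sample size on the mean and between-brain variance. Run the screen that way too. Use the screen's exact reporter dosage and temperature for the baseline, as membrane-bound GFP and temperature may both shift terminal remodelling.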